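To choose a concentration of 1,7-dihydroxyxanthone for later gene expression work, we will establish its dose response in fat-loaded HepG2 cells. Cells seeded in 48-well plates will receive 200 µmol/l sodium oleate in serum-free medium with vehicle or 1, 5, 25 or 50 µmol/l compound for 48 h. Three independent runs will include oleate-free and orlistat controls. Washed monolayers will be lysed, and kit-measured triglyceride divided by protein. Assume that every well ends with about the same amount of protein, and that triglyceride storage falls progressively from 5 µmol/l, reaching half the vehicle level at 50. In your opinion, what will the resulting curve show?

Your kit most likely measures glycerol released from triglyceride, through a peroxidase colour reaction, so the question is whether anything besides reduced storage could move that signal or the protein denominator.

Toxicity is the first candidate, since 48 h with oleate and a xanthone without serum could stress the cells. If the compound merely killed them, however, you would expect detachment and less protein in the washed wells, with triglyceride falling alongside it. Halving the ratio through cell damage would require extensive loss of fat-rich cells or their droplets while protein stayed unchanged, which is unlikely. Equal protein does not exclude milder stress, but that would not make the fall in storage a measurement error.

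The compound is also a phenol and could suppress the peroxidase reaction, making even an inactive treatment look effective. That would require carryover comparable to the peroxide generated in the assay. Washing removes the medium, and whatever the cells retain is diluted into the reagent, so a substantial effect is improbable. Its own absorbance lies well below the usual reading wavelength of roughly 500 to 550 nm. Without a real effect on storage, you should therefore get an essentially flat curve.

On your assumptions, the curve will show a real, dose-dependent fall in triglyceride per unit protein: near vehicle at 1 µmol/l, starting to drop at 5, lower at 25 and about 50% at 50. It need not reach a plateau, so 50 µmol/l is the dose that halves storage and not necessarily the EC50. For expression work, 25 µmol/l is a sensible choice if its reduction is clear, with 50 giving the largest effect tested.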